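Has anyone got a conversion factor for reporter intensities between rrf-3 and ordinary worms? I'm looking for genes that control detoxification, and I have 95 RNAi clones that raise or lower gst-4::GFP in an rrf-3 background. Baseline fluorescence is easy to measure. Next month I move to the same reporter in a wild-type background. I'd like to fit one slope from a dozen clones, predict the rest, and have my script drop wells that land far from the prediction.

Don't drop those wells. One positive slope forces every prediction to keep its sign, whereas hits from an RNAi-enhanced strain can occasionally go strongly the other way in wild type. Plan for many smaller responses and a separate handful of opposite ones. Support for this is narrow and comes from dye uptake, so measure the frequency for your reporter.

Run all 95 in both backgrounds together at the same stage. Take log2(GFP on the clone / GFP on empty vector) within each background, use two-sided tests, and plot one background against the other. Flag clones whose confidence intervals lie entirely above zero in one and below it in the other. Repeat those from fresh cultures, checking for stunted or damaged animals.

Then feed rrf-3 worms each confirmed clone mixed with increasing amounts of empty-vector bacteria. If milder silencing gives the wild-type direction, the degree of depletion probably explains it. If not, compare tissue-restricted knockdowns, including gut and neurons, because enhancement can reach normally resistant cells. Check a mutant before calling any such gene an activator or repressor.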